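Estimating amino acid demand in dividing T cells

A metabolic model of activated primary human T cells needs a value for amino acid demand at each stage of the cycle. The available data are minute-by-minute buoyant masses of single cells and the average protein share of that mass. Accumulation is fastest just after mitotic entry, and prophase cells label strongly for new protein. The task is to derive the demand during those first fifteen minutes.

The standard conversion multiplies mass gain by the protein share, which assumes that new mass has the cell's average composition. During mitotic swelling, some may instead be imported solute, however strongly the cells label.

Over a short interval, measured gain is ΔM = ΔB + ΔS, where B is biosynthetic material and S is swelling-associated solute. Only ΔB belongs in the conversion. Because it is a percent or two of cell mass, even a tiny ΔS matters.

One measurement cannot fix two unknowns, so obtain another with ΔS near zero. Keep cells in EIPA, initially 10 µM, from one to four hours before mitosis, alongside vehicle controls. Require suppressed swelling and normal G2 growth. Then require matching prophase-to-G2 signals from ten-minute O-propargyl-puromycin pulses, as evidence that ΔB is unchanged.

If these conditions hold, calculate Q, the treated cells' mass-normalised slope over the first 15 mitotic minutes divided by that over the last 30 G2 minutes. Net demand is approximately Q times G2 demand per unit mass, excluding secreted protein. If translation falls, Q is unusable. Evidence for this correction is sparse, so measure Q in your own cells.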